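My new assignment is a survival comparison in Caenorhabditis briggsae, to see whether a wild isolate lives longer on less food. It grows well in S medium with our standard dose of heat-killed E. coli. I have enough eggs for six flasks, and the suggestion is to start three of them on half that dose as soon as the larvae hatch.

I will rear all six flasks on the standard dose, confirm adulthood, then wash, pool and split the worms between rations. Heated bacteria may barely cover larval needs, so halving them can cause dauer arrest, although live food tolerates far greater dilution. I could end up with almost no adults to score. Evidence for this narrow margin is slight and comes from C. elegans. Before restricting any hatchlings in the main experiment, I would need a week-long pilot showing that nearly all of this isolate's larvae mature on the reduced dose.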